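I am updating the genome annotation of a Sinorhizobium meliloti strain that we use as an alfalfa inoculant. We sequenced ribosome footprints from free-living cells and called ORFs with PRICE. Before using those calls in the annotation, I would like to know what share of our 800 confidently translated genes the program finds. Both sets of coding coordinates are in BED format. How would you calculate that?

In bacteria, PRICE often calls small pieces nested within genes. An in-frame piece has the same stop as the whole gene, so neither a shared stop nor a simple intersection shows that the gene was recovered. Require each interval to cover 70% of the other, on the same strand:

`bedtools intersect -u -s -f 0.7 -r -a confident.bed -b price.bed | wc -l`

Divide the count by 800. Then change `-f` to 0.01 and 0.9, and give those fractions alongside it. The 70% cutoff is only a convention, and the comparison shows how much it matters for your strain. A flat series suggests sensible lengths. After a sharp fall, inspect the genes matched only at 1% in a browser for internal fragments or overlapping neighbors.

Because annotation depends on frame, also require each accepted pair to share a stop. If you have genes known to be untranslated, score them identically and report the unmatched fraction as specificity. Leave calls at unlabeled loci unscored, and get evidence such as initiation-site profiling before moving any annotated start.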